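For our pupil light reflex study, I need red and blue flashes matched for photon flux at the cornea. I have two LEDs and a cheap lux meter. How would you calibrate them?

I'd borrow a calibrated optical power meter or, better, a spectroradiometer for an afternoon. Lux is weighted for human daytime vision, so equal lux doesn't mean equal photons, and cheap meters can be badly wrong with narrowband light, especially blue.

Put the sensor at the cornea's position, with all diffusers in place and the room dark. Run each LED steadily, set the meter to its wavelength, subtract the dark reading and divide by the fully illuminated sensor area. Photon flux in photons/cm²/s is irradiance in W/cm² times wavelength in nm times 5.03 × 10^15. For typical 470 and 630 nm LEDs, red therefore needs 75% of the blue irradiance. A common level for eliciting a sustained melanopsin response is 10^14 photons/cm²/s for one second, which is about 42 µW/cm² of blue and 32 µW/cm² of red.

Adjust each LED with a constant current driver, measuring five or six settings to make a lookup table. Check the actual flashes with a photodiode and oscilloscope, since output falls as LEDs warm, particularly red. Have your brightest setting checked against ISO 15004-2 exposure limits, especially if you dilate pupils.

If you can't borrow anything, divide lux by 683 times the photopic sensitivity to estimate W/m². That sensitivity is about 0.091 at 470 nm and 0.265 at 630 nm, giving roughly 26 lux of blue and 57 lux of red for the level above. Weighting across each datasheet spectrum improves the estimate, but the meter's error remains, so keep this for piloting.

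During the proper calibration, note your lux meter's reading for each colour in a fixed holder. It then becomes a perfectly good daily check for drift.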